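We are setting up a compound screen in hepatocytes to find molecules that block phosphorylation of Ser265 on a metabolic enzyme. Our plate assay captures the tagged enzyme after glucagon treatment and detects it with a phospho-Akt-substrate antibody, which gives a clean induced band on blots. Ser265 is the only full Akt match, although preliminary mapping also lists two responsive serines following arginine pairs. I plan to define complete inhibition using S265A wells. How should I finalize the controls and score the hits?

Use a validated phospho-Ser265-specific antibody to score Ser265 inhibition, and do not adopt S265A as the blank for your present antibody. Akt-substrate antibodies can detect PKA-type sites lacking the −5 arginine, so S265A will probably retain induced signal. A compound affecting only the other serines could then look like a Ser265 hit. The evidence for this overlap is qualitative and narrow, so check your own assay as follows.

1. Finish mapping the enzyme with and without glucagon. Record coverage gaps, and count every responsive site with nearby upstream basic residues as a candidate.

2. Make each single mutant and the combinations. Do not assume that Ser265 supplies most of the signal because it fits best.

3. Measure them beside wild type, with and without glucagon, on blots and plates. Divide phospho-signal by total captured enzyme. The retained fraction is the mutant's stimulated-minus-basal value divided by the wild type's.

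4. Combine substitutions until induction reaches background, revisiting coverage gaps if the triple mutant still responds. Confirm that the final mutant is catalytically active. This is the appropriate negative control for the motif antibody. Restore sites singly to learn which are detected.

5. Confirm each site on endogenous enzyme with a site-specific antibody validated against its mutant. Residual motif signal in S265A does not argue against Ser265 phosphorylation, whereas a true Ser265 antibody should lose its signal in that mutant.

6. Establish the kinase before choosing a reference inhibitor. Compare glucagon with insulin and test PKA and Akt inhibitors, following known substrates of each. PKA can phosphorylate a site that matches the Akt consensus.

Then calculate percent inhibition as 100 × (1 − induced signal with compound/induced signal with vehicle), using normalized values. If you keep the motif antibody for the primary screen, report hits as reducing the pooled signal and retest them for Ser265. That format may miss selective compounds, because the other sites can keep the wells bright.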